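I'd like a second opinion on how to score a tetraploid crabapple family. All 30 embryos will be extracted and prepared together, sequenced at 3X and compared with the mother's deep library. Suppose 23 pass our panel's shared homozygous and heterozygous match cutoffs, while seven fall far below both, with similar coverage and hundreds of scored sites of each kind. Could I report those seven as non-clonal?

Yes, you could. The 23 passing siblings show that the shared cutoffs work for this family.

Failure is misleading when a mother's genotype scores poorly against itself. That happens in some tetraploid apples, where low-coverage genotyping error pulls even the tree's own DNA well below a cutoff drawn from relatives. Her clones would be pulled down with it, and she would need a separate baseline and confirmation by another method.

In your case, most embryos from the same mother and the same preparation reach the ordinary standard. Her genotype can evidently be called well enough to pass. The other seven have comparable coverage and far more than the required 50 sites of each kind, so sparse data don't account for them either.

An embryo just under a line would deserve more care, because a fifth-percentile cutoff excludes about 5% of true clones by design. Yours would be far under both. Keep the shared cutoffs, and report 23 putative clones and seven non-clonal embryos.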